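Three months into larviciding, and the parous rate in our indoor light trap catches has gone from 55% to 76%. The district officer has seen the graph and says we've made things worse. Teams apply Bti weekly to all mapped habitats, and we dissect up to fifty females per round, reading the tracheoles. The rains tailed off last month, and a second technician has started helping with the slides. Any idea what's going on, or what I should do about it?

A rising parous rate is what you'd expect if the larviciding is working. Bti cuts the supply of young, nulliparous females without harming existing adults, so the remaining catch is older. For example, 55% of 200 females is 110 parous, while 76% of 50 is only 38. The graph alone shows neither harm nor success.

I'd check these in order:

- Fewer young females are probably emerging, through Bti, drying habitats or both. Multiply females per trap-night by the parous fraction for each round, by species, and plot that alongside rainfall. A decline before the rains eased favours Bti, but untreated villages or previous years' records are better evidence.
- The technicians may be scoring differently, especially if the jump coincides with the new arrival. Have both read the same 50 or so coded slides independently, and retrain and rescore if they disagree. Use unfed or freshly fed females with early-stage ovaries, since yolk hides the coiled skeins that identify nulliparous ones.
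- Older females may be flying in from untreated areas. Suspect this if parous numbers hold up, particularly near the boundary, and extend mapping and treatment outwards by a kilometre or so.

Bear in mind that fifty dissections give a margin of roughly 12 to 14 percentage points either way, so two single rounds could differ this much largely through noise. Pool several rounds, show confidence intervals, and dissect 100 or more when catches allow, drawn from across the houses.

For a direct check on the Bti, dip a sample of habitats one to two days after treatment and again just before the next visit. Surviving larvae soon afterwards suggest a dose or coverage problem, while pupae only at the later check mean you should shorten the interval.

Show the district officer parous females per trap-night, since that better reflects potentially infectious biting. If it has fallen, things have improved, though the season may share the credit. If it hasn't, look for missed habitats and immigration, and keep treating meanwhile.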